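One phospho-antibody can pool forms that move in opposite directions

When you assess a drug response with an antibody that recognises either or both of two neighbouring phosphosites, it is unsafe to read its signal as one phosphorylation state. A phospho-4EBP1 Thr37/Thr46 antibody binds both singly and doubly phosphorylated peptides. In gastric carcinoma cells, rapamycin raises the single form roughly threefold and cuts the double form to about a quarter, while total 4EBP1 changes little.

A workable way to separate the forms is to capture the digested peptide with that same antibody and quantify each by mass spectrometry. Grow cells for six passages in light or heavy medium (Lys+8/Arg+10), then give one population vehicle and the other drug. Lyse in 9 M urea with phosphatase inhibitors and mix 1:1 by protein. Reduce, alkylate, dilute 1:4, digest 100–200 µg overnight with 10 µg/mL trypsin, and purify on C18. Couple 7 µg antibody per 100 NHS beads, and capture with three beads per target in 1 M KCl/100 mM Tris, pH 8.0, for 3–12 hours at 4°C. Wash with PBS, 10 mM ammonium bicarbonate, then water. Spray-elute in microwells with 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA. Read each form's heavy/light ratio by linear-mode MALDI, and measure total protein with separate beads.

Each phosphate adds about 80 Da, and isotope partners are captured and ionised alike, so each form gets its own ratio. This does not distinguish pThr37 from pThr46.

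A Western band sums all co-migrating forms the antibody binds, so opposing changes might cancel and mimic drug resistance. Alternatively, the single form may contribute so little that the band still falls. Mass spectrometry resolves the forms either way.

To check a flat band, blot the same lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins. Falling phosphorylation there shows that the drug acted; if nothing falls, check drug activity and dosing before concluding resistance.

The opposing changes are established in MKN45 cells with antibody CST #2855, at one rapamycin exposure, nominally 1 mM for two hours. At nanomolar doses, with other inhibitors or in tissues, treat divergence as possible without assuming it. Forms also move together: erythropoietin raises both singly and doubly phosphorylated ERK in responsive cultured cells, where Westerns give the right direction.

By default, read such a band as a pooled signal, judge drug response from several sites, and use capture with mass spectrometry to learn how each form changes.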